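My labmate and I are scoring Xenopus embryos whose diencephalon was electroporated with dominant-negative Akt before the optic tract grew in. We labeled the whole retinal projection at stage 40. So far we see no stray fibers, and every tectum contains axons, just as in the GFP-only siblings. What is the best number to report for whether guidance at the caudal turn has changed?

Report the tract's widest span past the turn divided by its span at the turn. Losing guidance cues often stops many axons there without sending any astray, and the remainder still innervate the tectum, so your present checks would pass an affected brain.

Measure across the bundle, blind to treatment, using consistent landmarks and including every good fill. Expect about 1 in the GFP siblings. If your experimental values are lower, confirm that the bundle really thins and that fibers end at the turn. Width only approximates axon number.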